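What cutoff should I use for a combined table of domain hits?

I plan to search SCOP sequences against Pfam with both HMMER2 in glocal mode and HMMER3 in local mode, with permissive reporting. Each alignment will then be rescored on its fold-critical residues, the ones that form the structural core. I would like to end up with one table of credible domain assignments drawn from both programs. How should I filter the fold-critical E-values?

Best answer: The natural first move is to apply one cutoff, such as 0.1, to everything. That admits many wrong hits and holds the programs to different standards, because HMMER3's wrong hits look more significant after this rescoring. Expect about four-fifths of its reported wrong-superfamily hits to pass 0.1, against about half of HMMER2's. To pass the same fraction, HMMER3 needs a cutoff roughly 100 to 1,000 times stricter.

Calibrate the programs separately before you combine anything.

1. Choose an error target, either a fraction of reported wrong hits passing or a number of wrong hits per query. These are different goals, since HMMER2 reports about three times as many wrong hits.
2. Run a few hundred sequences of known superfamily through both programs with your intended settings, and rescore the alignments.
3. Map each superfamily to all of its Pfam models, and mark hits to any other model as wrong.
4. Inspect the strongest wrong hits for real relatedness. Otherwise you could end up tightening a cutoff to exclude true homologs.
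5. For each program, try a range of cutoffs. At each one, record the fraction of wrong hits passing, the wrong hits per query and the right hits lost.

One possible place to begin that range is 3.5e-4 for HMMER2 and 1e-6 for HMMER3. With hits reported up to E = 20, each value passes about a tenth of that program's wrong hits, so HMMER2 will still contribute about three times as many errors.

Finally, pick for each program the cutoff that meets your target while losing the fewest right hits. Filter each output at its own value, and build your table from what remains.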